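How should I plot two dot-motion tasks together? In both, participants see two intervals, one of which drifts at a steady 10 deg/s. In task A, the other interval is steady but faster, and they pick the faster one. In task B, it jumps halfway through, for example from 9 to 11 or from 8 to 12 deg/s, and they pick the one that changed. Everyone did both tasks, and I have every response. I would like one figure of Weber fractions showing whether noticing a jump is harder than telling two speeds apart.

**Best answer:** Score task B as (v_end − V)/V, where V is your steady 10 deg/s. A jump from 8 to 12 then counts as 0.20.

Your participants can answer correctly without seeing any jump. They only have to notice which interval ended faster, 12 against 10, or started slower, 8 against 10. Someone whose ordinary Weber fraction is 0.20 could just manage that. Yet scoring the whole jump would give this person 4/10 = 0.40, and dividing by the starting speed would give 4/8 = 0.50.

Here is the procedure.

1. Fit accuracy in B against d = v_end − 10, and in A against Δ = v_test − 10. Read both thresholds at the same accuracy, such as 75%. Keep both in retinal speed, with no world speeds mixed in.
2. Plot d/10 beside Δ/10. Give the full jump, 2d, as a labelled second analysis. A deficit found only there does not establish poorer sensitivity.
3. Calculate d/Δ for each person and put a confidence interval on the group estimate. With independent Gaussian noise σ on each speed estimate, A gives d′ = Δ/(√2σ). Comparing end speeds gives d′ = d/(√2σ), predicting a ratio of 1. Comparing the changes within the intervals gives d′ = 2d/(2σ), predicting 0.71. A ratio reliably above 1 suggests a cost beyond scoring.
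4. Check A by interleaving equal-speed catch trials in which one interval lasts longer and travels farther. Run a binomial test against 50%. Calling the longer one faster suggests reliance on distance, while avoiding it suggests reliance on duration.

Evidence about which strategy people really use is modest, and matching thresholds would not prove that they compare end speeds. To isolate seeing the jump itself, vary the base speeds between intervals enough to make that comparison useless.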